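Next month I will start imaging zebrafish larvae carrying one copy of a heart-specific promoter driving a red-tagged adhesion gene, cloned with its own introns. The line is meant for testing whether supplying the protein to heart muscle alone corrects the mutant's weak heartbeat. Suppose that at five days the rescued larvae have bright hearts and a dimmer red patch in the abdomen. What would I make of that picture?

The patch could be background or tagged protein, and the promoter's reputation cannot decide which. In C. elegans, single-copy genomic rme-2 under the germline mex-5 promoter can give intestinal signal. Native introns are one possible cause there, as are the promoter fragment and insertion site. That does not predict my fish, but it gives me a risk to check.

I will image whole transgenic larvae beside untagged siblings of the same age, using identical settings in red and green, and compare the abdomen well away from the heart. Matching brightness and pattern would mean autofluorescence. A clear excess only in red would mean that the tag is there, and I would need to look for transgene RNA to learn whether it is made there.

With a real abdominal signal, rescue would show only that the fusion works. I would first try cDNA with synthetic introns, at the same locus if I can target it, and repeat the imaging and heartbeat measurements. I will credit the heart once rescue holds without that signal.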